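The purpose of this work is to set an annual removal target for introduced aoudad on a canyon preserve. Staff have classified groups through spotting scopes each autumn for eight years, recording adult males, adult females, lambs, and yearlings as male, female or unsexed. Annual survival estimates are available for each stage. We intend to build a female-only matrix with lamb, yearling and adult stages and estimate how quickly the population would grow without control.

We will pool all yearlings with adult females when calculating the lamb ratio, then apply that ratio to modeled adult females once and yearling females twice. At a distance, yearlings of either sex can pass for adult females, and the share recorded that way is unknown and variable. A conventional ratio applied only to breeders would then underestimate growth and set the removal target too low.

We will begin by screening years with comparable coverage. Yearling females should number about half the previous autumn's lambs multiplied by their survival. Frequent zeros or deficits will suggest misclassification, even where the two sexes have similar counts. This evidence is indirect, so we will not assume a particular error rate.

For every year, we will compute R = lambs / (adult females + female yearlings + male yearlings + unsexed yearlings). A yearling contributes equally to this total whichever of those labels it receives.

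Female lambs will be modeled as 0.5 × R × (A + 2Y), where 0.5 is the female share and A and Y are adult and yearling females at the lambs' census. The term 2Y reconstructs the yearlings of both sexes that dilute R. It attributes no breeding to them, and omitting it would leave recruitment too low.

For annual lamb, yearling and adult survivals SL, SY and SA, the top row will be [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA]. R comes from the autumn being projected to, when the current lambs will be yearlings.

We will verify the code on a constructed population of 70 adult females, 15 yearlings of each sex and 60 lambs. With R = 0.60, it must return 30 female lambs. Using adults alone would give 21.

Should independent data show unequal encounters with the yearling sexes, we will replace 2 with one plus yearling males per yearling female. We will report that lambs hidden from observers remain a separate source of bias.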